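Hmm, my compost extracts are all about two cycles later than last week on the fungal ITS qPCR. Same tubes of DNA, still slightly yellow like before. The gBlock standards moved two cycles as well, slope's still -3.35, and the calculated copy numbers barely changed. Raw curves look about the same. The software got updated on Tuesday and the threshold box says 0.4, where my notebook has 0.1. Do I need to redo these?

No, there's no need to redo them. Raising the threshold from 0.1 to 0.4 requires four times the signal, which is two doublings, so two cycles is just what you'd expect. The standards moved equally, so your copy numbers hold, and the yellow tint isn't behind this.

To make the runs comparable:

1. Set the threshold back to 0.1 and reanalyse. The Cqs should return to about last week's values.
2. Check in log view that it sits in the straight part of the curves, and that the update left your baseline settings alone.
3. Save 0.1 in your template and note the software version.

If you use a Cq cutoff for positives or blanks, apply it after resetting, and re-export anything else analysed since Tuesday.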